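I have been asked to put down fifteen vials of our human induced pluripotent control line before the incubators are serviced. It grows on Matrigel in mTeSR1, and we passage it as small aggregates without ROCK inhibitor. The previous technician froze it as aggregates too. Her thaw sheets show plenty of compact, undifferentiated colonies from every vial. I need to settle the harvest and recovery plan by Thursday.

Is there any reason to change her routine? Clumps can yield fewer colonies than Accutase single cells when a line grows on inactivated human mesenchymal feeders without added bFGF. In that system, adding bFGF also hinders recovery. But my cells are on Matrigel with no feeders, so I have no grounds to carry that exception over, and isolated cells would survive poorly without ROCK inhibitor. I will freeze aggregates as usual, recover them in complete mTeSR1 with its normal bFGF, and thaw one vial for our routine quality checks.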